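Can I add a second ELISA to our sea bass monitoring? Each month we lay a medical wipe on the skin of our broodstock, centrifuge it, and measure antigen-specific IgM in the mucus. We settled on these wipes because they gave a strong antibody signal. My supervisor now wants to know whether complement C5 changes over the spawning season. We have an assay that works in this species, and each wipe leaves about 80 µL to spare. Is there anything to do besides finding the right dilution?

**Best answer:** Your wipes were chosen for their IgM signal, which says nothing about how much C5 they release. A material can let one protein through and hold back another. With salmon mucus, wipes generally spare IgM and deplete C5, gauze behaves the opposite way, and cotton depletes both. Using the same wipe each month could therefore give you a whole season of understated or undetectable C5.

Gauze is a sensible candidate, but the support for it is thin and comes from another species. To decide, scrape mucus from spare bass, ideally twenty, and divide each fish's sample into three 300 µL portions. Put one in a 0.45 µm spin filter with wipe, one with a comparable amount of gauze, and one with no absorbent. Centrifuge for ten minutes at 13,000 × g and 4°C. Read both targets from dilution curves, with each fish's portions on the same plate.

Divide each absorbent result by its absorbent-free partner and multiply by 100. Keep a single material only if recovery is high and consistent for both targets. Otherwise, give C5 its own piece and tube, after confirming that the material collects enough liquid without harming skin.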